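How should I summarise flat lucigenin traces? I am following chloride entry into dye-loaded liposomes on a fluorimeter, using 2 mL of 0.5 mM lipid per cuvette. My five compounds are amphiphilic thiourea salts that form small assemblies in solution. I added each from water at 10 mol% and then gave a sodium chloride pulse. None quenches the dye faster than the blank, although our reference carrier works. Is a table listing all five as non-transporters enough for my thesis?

Run them from DMSO before you write that table. Compounds of this kind can be silent from plain water and active from DMSO, and your reference carrier cannot tell you whether they were delivered effectively.

Dissolve each solid at 5 mM in neat DMSO and inject it undiluted into the stirred cuvette. Your cuvette holds 1 µmol of lipid, so 20 µL gives 10 mol%. Try 40 and 60 µL as well, since weak carriers are easily missed. Subtract an equal-volume DMSO blank each time, and drop any volume that makes the liposomes leak.

The support for this advice is narrow, and labs do not all agree. The loss of activity from water is known for one family in electrode assays, whereas some of its members are about equally potent from 95:5 water/ethanol and DMSO in a pH-gradient assay. That difference is unexplained. Find out what holds for lucigenin by running all three solvents at one dose on one liposome batch, and give your table columns for stock solvent and concentration.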